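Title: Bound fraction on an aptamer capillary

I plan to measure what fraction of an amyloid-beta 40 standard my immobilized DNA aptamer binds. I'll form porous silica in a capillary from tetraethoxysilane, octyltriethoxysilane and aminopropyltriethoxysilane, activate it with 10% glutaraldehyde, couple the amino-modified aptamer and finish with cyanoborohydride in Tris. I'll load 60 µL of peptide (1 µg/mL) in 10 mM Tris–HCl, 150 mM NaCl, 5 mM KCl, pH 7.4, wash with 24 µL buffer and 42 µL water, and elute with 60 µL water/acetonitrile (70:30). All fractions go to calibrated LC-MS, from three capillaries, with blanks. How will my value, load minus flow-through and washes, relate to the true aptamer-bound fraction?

The octyltriethoxysilane stands out, because it gives your support C8 groups like those of a reversed-phase sorbent. Aβ40 has a hydrophobic C-terminus and readily adsorbs to such surfaces from aqueous salt. Remaining protonated amines can also attract the peptide, which is net negative at pH 7.4.

You load only 60 ng, about 14 pmol, so even modest background capacity on porous silica could hold much of it. Buffer and water washes will remove little hydrophobically bound peptide. Recovery in 30% acetonitrile won't demonstrate specificity either, since that solvent can both disrupt aptamer binding and release peptide from C8.

Your value therefore measures total retention plus any handling losses, and will probably overestimate the aptamer-bound fraction, possibly by a large margin. Blanks and replicate capillaries cannot reveal by how much.

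Run the same protocol on capillaries with scrambled DNA at matched density, and on Tris-capped support without DNA. Retention above the scrambled control is your evidence of sequence-specific binding. If the controls retain nearly everything, reduce or omit the octylsilane before trying to quantify it.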